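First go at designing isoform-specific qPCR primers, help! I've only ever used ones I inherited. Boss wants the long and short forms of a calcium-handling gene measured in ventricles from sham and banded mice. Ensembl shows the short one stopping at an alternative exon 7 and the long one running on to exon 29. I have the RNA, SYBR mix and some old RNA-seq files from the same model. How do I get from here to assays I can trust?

Start by loading the RNA-seq alignments into IGV and viewing a sashimi plot, to confirm that both forms are expressed and that the short one ends where Ensembl says. Look also for an unannotated first exon splicing into the later exons, especially beside an antisense promoter. These promoters can fire both ways, as in mouse cardiac Trdn, making a sense RNA that distal primers would count as long isoform.

For the short form, put one primer in exon 6 and the other in sequence unique to alternative exon 7, including its 3′ UTR if needed. For the long form, span the first junction the short form lacks, keeping the forward primer upstream of any internal promoter. Use Primer-BLAST, aiming for 80 to 150 bp products, melting temperatures near 60 °C and 40 to 60% GC. Order two pairs per isoform, since that's cheaper than losing a week.

DNase-treat the RNA and use random hexamers, because oligo(dT) favours sites near the poly(A) tail. Test primers at about 300 nM on a five-point dilution series of pooled cDNA. You want 90 to 110% efficiency, one melt peak, one correctly sized band, and clean no-RT and water controls. Sequence each product once.

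Normalise to two or three references that stay stable after banding, using the RNA-seq to shortlist them, since Gapdh can shift in hypertrophy. Include Nppa to confirm the banding response. Report each isoform's change against sham, and if your boss wants their actual proportions, use quantified synthetic standards or digital PCR.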